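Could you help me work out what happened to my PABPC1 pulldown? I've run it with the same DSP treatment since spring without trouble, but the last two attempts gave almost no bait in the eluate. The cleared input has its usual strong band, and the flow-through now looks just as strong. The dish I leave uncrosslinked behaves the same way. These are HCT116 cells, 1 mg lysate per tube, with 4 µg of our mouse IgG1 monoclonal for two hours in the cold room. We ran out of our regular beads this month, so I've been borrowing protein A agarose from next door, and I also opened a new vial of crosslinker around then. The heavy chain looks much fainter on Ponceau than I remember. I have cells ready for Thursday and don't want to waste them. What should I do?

The borrowed protein A is almost certainly the problem, so get protein G beads for Thursday. Mouse IgG1 binds protein A weakly in ordinary lysis buffers. The faint heavy chain shows that the antibody isn't staying on the beads, which leaves PABPC1 in the flow-through. Your uncrosslinked dish fails too, so the new DSP isn't to blame.

Use 20 to 25 µl of settled protein G agarose per tube, keeping your 1 mg of lysate, 4 µg of antibody and two hours in the cold. Protein A/G or anti-mouse IgG beads will also work, so borrow whichever you can get first.

You can confirm this beforehand without using any cells. Incubate 2 µg of antibody with each type of bead in lysis buffer for an hour, wash as usual, boil in reducing sample buffer and stain the gel with Coomassie. The heavy chain should be much stronger from protein G. If both are faint, run 2 µg of antibody directly on the gel to check the stock, and try a fresh aliquot if that's weak too. Any saved, unboiled flow-through makes an even better test, because it should still contain antibody bound to PABPC1 that protein G can recover.

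If protein A is all you can get, coat it with about 10 µg of rabbit anti-mouse IgG per tube for an hour, wash, and then add your monoclonal. Rabbit IgG binds protein A well and acts as a bridge. Include a bridge-only control and expect a heavier IgG band below PABPC1, which runs at about 70 kDa.

Should the beads not be sorted in time, crosslink, quench and wash the cells on Thursday as planned, then snap-freeze the pellets. They'll keep at −80 °C until you're ready.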